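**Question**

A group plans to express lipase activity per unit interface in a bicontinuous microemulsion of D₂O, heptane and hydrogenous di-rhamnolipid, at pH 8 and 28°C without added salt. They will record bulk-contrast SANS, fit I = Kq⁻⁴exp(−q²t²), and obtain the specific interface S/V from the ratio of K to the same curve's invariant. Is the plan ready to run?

**Model answer**

Absolute intensity calibration might seem the weak point, but it cancels in that ratio. The real weakness is an untested premise built into the equation. When a premise is wrong, the fitted quantities shift to compensate. A voltage dye calibrated with overstated sodium and chloride permeabilities gives a smooth curve, yet appears more sensitive than it is.

The premise here is that scattering length density changes in one diffuse step. Large hydrated headgroups probably add a level of their own, and the additional intensity lowers t and raises S/V. The enzyme would then look less active per unit area.

The plan is not ready, because salt-free, deprotonated di-rhamnolipid can show a shoulder throughout the high-q range, leaving no Porod region. The group should plot q⁴exp(q²t²)I against q, and withhold t and S/V if a shoulder survives plausible changes in background and t. Even with a plateau, both are only apparent. They should also fit the peak for the period d and compare S/V with 14φ(1−φ)/d, φ being the oil fraction. That estimate can normalise their rates if labelled model-dependent.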